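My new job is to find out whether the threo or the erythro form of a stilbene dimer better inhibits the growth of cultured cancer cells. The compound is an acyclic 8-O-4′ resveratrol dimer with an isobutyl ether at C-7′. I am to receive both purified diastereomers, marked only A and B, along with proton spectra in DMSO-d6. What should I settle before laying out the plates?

Swapped names would reverse my conclusion, and those proton spectra cannot prevent that, since both isomers have J(7′,8′) around 6–7 Hz. I need identically run and referenced DMSO-d6 carbon spectra. Precedent points to threo for the sample lying downfield at both C-8′ (by about 1 ppm) and C-7′ (by about 0.5 ppm).

If acetone-d6 separates these ethers' couplings as it does the parent alcohols', a larger threo value will back me up. Failing that, I will plate them as A and B, with provisional configurations, and seek a crystal structure.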